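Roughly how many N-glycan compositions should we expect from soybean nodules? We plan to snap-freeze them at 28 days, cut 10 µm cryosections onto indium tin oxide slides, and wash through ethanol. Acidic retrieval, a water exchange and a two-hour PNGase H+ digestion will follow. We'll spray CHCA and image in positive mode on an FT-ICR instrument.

Most people would worry that plant core α1,3-fucose blocks release, but PNGase H+ handles those glycans.

My concern is that material with nothing holding it together goes through liquids before an enzyme must act on it. Under those conditions a substrate may escape into the baths, or dry into a form the enzyme cannot enter. Your substrate is unfixed nodule glycoprotein, so be prepared for few or no annotatable glycans, probably for one of those reasons. A blank image wouldn't mean that the nodules lack them. The evidence is thin and other labs' results are mixed, so treat this as a risk to test.

For this kind of imaging, start from formalin-fixed, paraffin-embedded tissue, which can give twenty to thirty compositions on a very high-resolution instrument. Put your snap-frozen nodules, still intact, into 10% formalin for 24 hours, embed them, and cut at 7 µm. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Remove the water exchange from your protocol and simply desiccate, since this enzyme's optimum is near pH 2.6. Try one section of each preparation first, counting only on-tissue sodium adducts within 3 ppm and excluding sialylated matches and plain hexose oligomers.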